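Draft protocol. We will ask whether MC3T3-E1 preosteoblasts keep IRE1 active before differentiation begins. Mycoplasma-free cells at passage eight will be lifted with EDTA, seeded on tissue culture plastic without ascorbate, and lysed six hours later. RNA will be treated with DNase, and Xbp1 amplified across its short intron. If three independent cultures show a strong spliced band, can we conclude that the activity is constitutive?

Comments. Most reviewers would ask whether infection is stressing the cultures, but these are free of the usual hidden culprit, mycoplasma.

My concern is that a claim about undisturbed cells rests on cells that have just been disturbed. Living material reacts to preparation, and the reaction is easily recorded as an inborn trait. Primary blood vessel cells seem inherently poor at expressing plasmids, for instance, probably because the delivered DNA itself sets off their defences.

Here the provocation is replating, and it pushes the reading upward. You could report constitutive activity that resting cells lack, and all three replicates would agree, since each gets the same handling.

That conclusion would not follow. Passaging by itself causes substantial Xbp1 splicing in this line, peaking at about six hours and settling by 24. The response tracks spreading and occurs with EDTA as it does with trypsin. Please revise as follows.

1. Seed at least 24 hours before collecting the baseline, allowing for roughly one doubling a day so that the wells stay subconfluent.
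2. Include a culture undisturbed for 48 hours, and a positive control given 2 mM DTT for six hours.
3. Report spliced band intensity divided by the sum of both bands.
4. Call splicing constitutive only if it persists in the rested cultures.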